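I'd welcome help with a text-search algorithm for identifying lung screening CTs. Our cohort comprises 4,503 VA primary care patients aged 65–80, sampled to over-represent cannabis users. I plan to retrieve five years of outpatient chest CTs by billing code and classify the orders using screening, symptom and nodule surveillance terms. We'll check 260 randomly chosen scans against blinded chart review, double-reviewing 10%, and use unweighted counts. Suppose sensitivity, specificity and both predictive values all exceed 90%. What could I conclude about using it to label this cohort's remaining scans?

The obvious reading is that the algorithm is accurate enough to label the rest of this cohort's scans. You will have compared it with blinded chart review in a random sample of the very scans you want to classify, and found that it both picks up most screening CTs and is usually right when it assigns either label.

What might undo that is the oversampling of cannabis users, given that your counts are unweighted. They may smoke more tobacco and have a different mix of screening and diagnostic scans. Predictive values depend on that mix, and sensitivity and specificity could also shift if their orders were worded differently. For this to mislead you, though, the validation sample would have to differ systematically from the scans you intend to label. Here it does not. The 260 are drawn at random from the cohort's scans, so cannabis users are over-represented to the same degree, apart from chance, in the reviewed and unreviewed sets. Unweighted counts are the right estimates for this purpose. Weighting would become relevant if you wanted to describe performance across VA primary care as a whole.

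Report each measure with its confidence interval, since each rests on only part of the 260. As a rough guide, 93% based on 100 scans has a 95% interval of about 86% to 97%. Report agreement on the double-reviewed charts as well, so readers can judge the reference standard.

The straightforward reading holds. You can use the algorithm to label the cohort's remaining scans, expecting more than about nine in ten of both its screening and non-screening labels to agree with chart review, within that sampling uncertainty.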